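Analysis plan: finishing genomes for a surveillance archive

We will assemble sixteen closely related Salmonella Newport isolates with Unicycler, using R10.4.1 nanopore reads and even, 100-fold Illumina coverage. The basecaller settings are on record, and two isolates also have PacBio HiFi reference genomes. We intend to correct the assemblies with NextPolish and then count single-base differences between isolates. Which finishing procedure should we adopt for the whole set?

An assembly's accuracy partway through polishing, the correction of its bases against reads, can be a poor guide to its final accuracy. In closely related Newport genomes built by Unicycler from the older R9.4.1 reads and deep Illumina data, the long-read polisher medaka raises errors from tens to a couple of thousand. NextPolish then brings them down to a handful, whereas NextPolish alone leaves a few dozen. These figures omit regions that cannot be scored reliably, mostly repeats.

That advantage is not established for R10 reads. If it carries over, going directly to NextPolish would leave avoidable errors that could be counted as differences between isolates. We will therefore choose the procedure using the two isolates with HiFi references.

1. We will assemble each isolate once and make two copies of the assembly.
2. One copy will receive a single medaka round with the nanopore reads, using the model that matches our basecaller. This takes minutes. We will make no decision from this intermediate sequence.
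3. Both copies will receive four NextPolish rounds with the same Illumina reads.
4. We will align the two finished copies with MUMmer and list every disagreement.
5. We will score each disagreement against that isolate's own HiFi reference, leaving out poorly supported regions.
6. We will total the errors for each route. Even the best pipelines leave a few, so no single wrong base will disqualify either one.

If most disagreements cannot be scored, those positions will be excluded from the comparisons between isolates. If the routes tie, or the medaka route does worse, the other fourteen isolates will receive NextPolish alone. If the medaka route is correct at most sites, all fourteen will receive one medaka round followed by four NextPolish rounds.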